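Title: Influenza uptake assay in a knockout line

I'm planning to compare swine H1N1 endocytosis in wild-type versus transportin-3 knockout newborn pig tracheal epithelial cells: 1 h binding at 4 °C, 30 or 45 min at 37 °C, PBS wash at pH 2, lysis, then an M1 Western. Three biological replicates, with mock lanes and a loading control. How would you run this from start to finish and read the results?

The assay depends on M1 in the lysate representing virus inside the cells, so consider what survives the wash. Residual surface virus would add signal to both lines and shrink any difference. To hide a twofold defect, though, it would have to rival the internalized signal. A cold pH 2 wash is a standard way to strip surface virus, and after 30 to 45 min much of the bound virus should be inside, so I'd expect modest background. A sample kept at 4 °C and then acid-washed measures it directly.

Acid can also trigger haemagglutinin fusion at the plasma membrane, but that is inefficient during a brief, ice-cold wash followed by immediate lysis. Newly made M1 should be negligible this early.

I'd seed both lines to equal confluence, chill them, and bind the same virus stock at roughly 5 to 10 infectious units per cell for 1 h at 4 °C. Rinse with cold neutral PBS. For each line, lyse one well now for total binding, and acid-wash another for background. Give the rest prewarmed medium for 30 or 45 min at 37 °C, then stop on ice. Wash with ice-cold pH 2 PBS for about a minute, timed identically throughout, rinse with neutral PBS, and lyse with protease inhibitors. Blot equal protein with your mocks, keeping M1 and the loading control in the linear range.

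Normalize M1 to the loading control, subtract the background, and express it relative to total binding. The background lane should be faint; if it isn't, use sialidase stripping. Equal binding with less protected M1 in the knockout means reduced uptake, and a gap that closes by 45 min means delayed uptake. Equal signals mean endocytosis is intact within the blot's resolution. In that case, look next at fusion, uncoating and nuclear import, because this blot counts M1 whether or not it has left the endosome.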